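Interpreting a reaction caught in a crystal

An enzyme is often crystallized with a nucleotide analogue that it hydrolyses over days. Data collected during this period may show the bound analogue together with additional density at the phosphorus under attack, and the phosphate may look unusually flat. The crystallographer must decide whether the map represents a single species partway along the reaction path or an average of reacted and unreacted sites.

In-line attack inverts a phosphorus and leaves the incoming oxygen opposite the broken bond. Product formed inside a crystal can keep this pose even when neither metal nor leaving group remains ordered. Product added from outside, or made from rapidly hydrolysed substrate, can adopt a relaxed pose with that oxygen site empty. A mixture modelled with the relaxed pose then leaves a peak within bonding distance of phosphorus, falsely suggesting a pentacovalent intermediate.

The product reference should therefore come from the same analogue co-crystals, aged until the reaction ends.

1. Grow co-crystals exactly as before and leave them. Do not replenish the analogue, because an excess can keep substrate in the site.
2. Obtain a first-order rate constant k from drop assays or phosphorus-31 NMR. Allow about 3/k for 95% conversion, and sample several ages, since crystal and solution rates may differ.
3. Verify completion independently, so that the argument is not circular. Omit maps should lose the β- and γ-phosphates while retaining a well-defined monophosphate. Check phosphorus anomalous differences if measurable.
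4. Begin with a ligand-free model, build the phosphate from omit density without imposing a published pose, and confirm it in several crystals.
5. Soak product into apo crystals for comparison. Superpose both references on the partly reacted structure and see which supplies an oxygen at the extra peak.
6. Refine substrate at occupancy q and aged product at 1 − q, both tetrahedral. Estimate q from the leaving group, provided it departs after cleavage.

A pentacovalent model may fit equally well, and two opposed tetrahedra can average to a flat shape. Look for the mixture's other signs: a leaving group weaker than the α-phosphate, inflated leaving-group B-factors at full occupancy, and a fading attacking water.

Support for this approach comes from one enzyme. Elsewhere, product may relax or escape before data collection. If step 5 gives identical poses, either reference serves.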